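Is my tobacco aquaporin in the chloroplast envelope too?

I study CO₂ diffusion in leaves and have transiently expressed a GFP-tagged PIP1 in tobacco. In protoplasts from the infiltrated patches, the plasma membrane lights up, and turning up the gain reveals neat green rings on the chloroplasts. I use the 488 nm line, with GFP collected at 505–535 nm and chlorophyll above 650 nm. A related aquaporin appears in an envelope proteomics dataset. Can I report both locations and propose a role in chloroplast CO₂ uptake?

Reporting both now could give a plasma membrane protein a second location that it does not have. Chloroplasts autofluoresce within your green window, and that light can form a neat ring. Collecting chlorophyll far away in the red does nothing to remove it. The proteomics hit is weak support, since envelope preparations can carry plasma membrane and vacuolar membrane.

You need to find out what the rings are made of, and step 2 counts most.

1. Prepare protoplasts with no GFP and view them at the same power, raised gain and display settings. Rings in those cells show you the background.
2. Do fluorescence lifetime imaging on the green signal. Within one expressing cell, compare a ring, the plasma membrane and the inside of a chloroplast. Real GFP should resemble your plasma membrane, normally 2–3 ns, while chloroplast emission tends to die away sooner. Trust your internal references over textbook numbers. If your facility cannot measure lifetimes, collect emission spectra and unmix them with GFP and unlabeled chloroplasts as the components.
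3. Run excitation and emission scans, then image again at the best contrast between GFP and chloroplasts. You could begin at 482 nm, detecting 525–542 nm.
4. Make sure your plasma membrane is still bright, so you know you have not simply dimmed everything. If the rings alone go away, or they lack GFP's lifetime, regard them as autofluorescence.
5. If they survive, use markers or immunogold to establish whether the GFP is in the envelope or in cytosol or membranes pressed against it.

The evidence behind this warning is narrow and qualitative, so only your controls can tell you how large the problem is. Real envelope proteins exist, and a blank image cannot exclude traces.

For now, report the plasma membrane and mention the rings as possible autofluorescence. Leave out CO₂ uptake, which needs functional evidence even if the location holds. Expressing an aquaporin does not necessarily change mesophyll conductance detectably.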